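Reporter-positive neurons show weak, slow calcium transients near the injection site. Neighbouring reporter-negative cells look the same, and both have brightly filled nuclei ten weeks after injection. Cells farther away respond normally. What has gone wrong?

This is almost certainly overexpression of the calcium indicator. GCaMP and similar sensors are normally excluded from the nucleus, and filled nuclei with weak, slow transients are the classic result of too much expression for too long. Viral load is highest near the injection, which explains the healthy cells farther out. Since positive and negative cells are equally affected, the reporter is unlikely to be responsible.

The filled cells are unlikely to recover, but you may still get useful data from these animals. Image soon, in fields where cells have dark nuclei and brisk transients, because the affected zone tends to grow. Exclude cells using a fixed nuclear-to-cytoplasmic brightness criterion, blind to reporter status, and report the fraction lost from each group. Plotting decay time against that ratio and against distance from the injection will help you set the boundary. Check earlier sessions too, and avoid heavily affected fields altogether, since local circuit activity may be abnormal.

For the next cohort, try three-fold and ten-fold dilutions of your current working stock in a couple of mice each. Final titres around 1 to 5 × 10^12 vg/mL are a common starting range, although serotype and promoter matter. Spread the dose across a few slow injections of roughly 50 to 100 nL, and aim to record about three to six weeks afterwards. A weekly mean image at fixed settings will reveal filling before it costs you an experiment.

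If you need ten weeks or longer, a transgenic indicator line usually gives more stable expression. Should responses remain poor near the track even with lower expression and dark nuclei, stain for GFAP and Iba1 to check for injection damage.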